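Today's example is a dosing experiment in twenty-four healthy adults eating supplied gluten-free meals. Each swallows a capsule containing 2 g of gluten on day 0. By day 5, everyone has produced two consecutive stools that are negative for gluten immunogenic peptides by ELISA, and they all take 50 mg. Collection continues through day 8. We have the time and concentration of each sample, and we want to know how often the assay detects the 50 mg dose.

You will want to credit every positive after day 5 to the small capsule. But after a gram-scale dose, peptides can disappear for several days and return a week or more after ingestion, perhaps because gluten lingers in the gut or is unevenly spread through stool. Those two negatives did not establish washout. Concentration will rarely help, because a late rebound can read just like a fresh small dose.

So time every positive from both capsules. Allow 0.5 to 3 days for 50 mg, and 0.5 to at least 8 days for 2 g. Attribute a positive only if it fits one window. If someone's only positives for a dose fit both, write "indeterminate, possible carryover", adding that the timing fits the new dose but delayed excretion cannot be excluded. Report the rate with those people counted as detected, then as undetected.

Now look at our calendar. The small dose covers days 5.5 to 8, entirely inside the large dose's window, for everybody. We must report that this design cannot isolate the 50 mg dose.

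Next time, give 50 mg first and allow about four days. After gram doses or a normal diet, wait longer than a week and also require negative stools. Two weeks is cautious, though untested. Collect every bowel movement, homogenise it, and test at least two aliquots. Test urine to flag fresh exposure, remembering that it can miss small doses.

Finally, these windows rest on thin evidence from capsules, and may differ with food, children, coeliac disease or lateral flow tests. Check them by giving some participants only the earlier dose, with identical sampling and the same negative-stool requirement. If their positive fraction is c and the fraction after both doses is q, true detection is (q − c)/(1 − c), assuming independence. That corrects the group's rate, but settles no individual's result.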